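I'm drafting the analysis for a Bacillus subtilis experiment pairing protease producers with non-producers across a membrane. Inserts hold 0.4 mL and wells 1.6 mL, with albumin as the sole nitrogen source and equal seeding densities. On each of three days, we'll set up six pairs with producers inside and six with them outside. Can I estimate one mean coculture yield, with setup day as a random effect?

Your two placements differ in more than position, because exchanging unequal compartments changes the proportion of cells doing the digesting. Where everyone feeds on the products of one secreted enzyme, that proportion can govern yield. Non-secreting cells probably siphon off the nourishment needed to expand the secreting population.

With producers outside, you have 20% non-producers. With producers inside, you have 80%. For Bacillus on albumin, this swap can turn healthy growth of both strains into no measurable growth of either. A pooled mean would then describe neither condition, and your largest biological effect would be written off as noise.

Keep day as a blocking factor, but report the placements separately. For each pair, calculate the starting non-producer fraction as their density times volume, divided by the sum of that product for both strains. Other groups' findings are mixed, with some organisms catching up or even gaining in mixtures, so measure the relationship yourself. Within a single placement, seed fractions of 0.2, 0.5 and 0.8 at two albumin levels, and run each to its plateau, allowing nine days initially. Analyse those yields with fraction and albumin level as fixed effects.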